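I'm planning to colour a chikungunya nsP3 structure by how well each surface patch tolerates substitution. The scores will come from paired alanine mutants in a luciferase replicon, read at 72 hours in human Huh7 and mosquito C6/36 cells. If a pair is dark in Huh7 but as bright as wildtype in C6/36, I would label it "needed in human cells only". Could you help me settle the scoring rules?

Most people would colour straight from luciferase, but light cannot tell you which genome made it. A chikungunya double-alanine replicon with just that pattern can become almost entirely wildtype in mosquito cells by 72 hours.

Keep RNA from bright C6/36 cultures at 48 to 72 hours. Amplify across the substitutions by RT-PCR, with a control lacking reverse transcriptase, and Sanger sequence alongside your input transcript. Wildtype peaks disqualify the score. Purely mutant traces could be leftover input, so also require RNA levels well above a polymerase-dead control and no compensatory coding changes. Leave each such patch grey until it passes.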